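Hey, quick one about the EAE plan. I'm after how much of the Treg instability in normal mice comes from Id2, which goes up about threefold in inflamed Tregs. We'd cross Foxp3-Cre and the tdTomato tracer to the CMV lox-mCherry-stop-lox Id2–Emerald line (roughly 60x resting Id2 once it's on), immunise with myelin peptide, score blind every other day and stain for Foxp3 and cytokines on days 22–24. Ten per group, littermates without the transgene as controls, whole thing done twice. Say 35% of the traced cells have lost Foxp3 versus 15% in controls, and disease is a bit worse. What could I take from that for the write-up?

The question concerns a threefold rise in endogenous Id2, whereas the transgene supplies about sixtyfold, roughly twenty times the inflamed level. It also acts from the first expression of Foxp3, long before immunisation. Id2 works by sequestering E proteins, so a threefold rise may leave substantial E-protein activity while a sixtyfold rise nearly abolishes it. For the result to transfer to normal mice, the response would have to be already saturated near threefold, and nothing here shows that. Even then, adding Id2 would not reveal how much of the control group's 15% depends on it.

The colours need attention too. In transgenic mice, unrecombined cells can express mCherry, which overlaps with tdTomato, while control mice have none. Conventional T cells entering the traced gate would therefore look like former Tregs in just one group. If traced cells are roughly a tenth of CD4 cells, misclassifying only 3–4% of the rest could turn 15% into 35%. Suitable filters or spectral unmixing can prevent this, but it needs checking with Cre-negative transgenic cells and fixed single-colour controls.

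Constitutive Cre also labels cells that express Foxp3 only briefly. If excess Id2 expanded those cells about threefold, that could produce a similar shift, so some of the increase may not come from established Tregs.

With the gate validated, the write-up could say that forced, strongly supraphysiological Id2 expression raises the Foxp3-negative share of traced cells from 15% to 35% and accompanies modestly worse EAE. It could not assign those 20 points, or any fraction of normal instability, to endogenous Id2. That requires deleting Id2 in Tregs, ideally with inducible Foxp3-CreERT2 and the tracer before immunisation, and measuring how far Foxp3 loss falls below that in matched controls. A line expressing about threefold Id2 would separately test whether the natural rise is sufficient.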